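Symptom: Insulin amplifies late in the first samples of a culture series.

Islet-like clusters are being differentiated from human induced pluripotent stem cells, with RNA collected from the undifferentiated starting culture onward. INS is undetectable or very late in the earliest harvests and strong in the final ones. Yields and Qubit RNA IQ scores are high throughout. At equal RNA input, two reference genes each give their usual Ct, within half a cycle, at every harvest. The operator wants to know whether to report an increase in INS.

The usual first move is to normalize to the reference genes and read the rise as differentiation. That is the right move here.

A similar curve can mislead when islets have just been isolated from a pancreas. RNase, probably from accompanying acinar cells, damages the earliest samples, and IQ may still look satisfactory. Reference genes then tend to amplify late as well, and electrophoresis is needed before interpreting the series.

These cultures began as stem cells, so their early harvests contain no digested pancreatic tissue. The steady raw reference Cts also show no general loss of amplifiable template. Little or no INS is what undifferentiated cells should give.

Retain the early harvests and finish the normal analysis. Inspect the negative controls and confirm that the product is specific. Calculate ΔCt as INS Ct minus the average reference Ct, and plot 2^(−ΔCt) by stage if the assays are close to fully efficient. Mark wells without signal as not detected, and avoid using them as a fold-change baseline. Report the increase across independent differentiations, stating that RNA was assessed by IQ without electrophoretic confirmation.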